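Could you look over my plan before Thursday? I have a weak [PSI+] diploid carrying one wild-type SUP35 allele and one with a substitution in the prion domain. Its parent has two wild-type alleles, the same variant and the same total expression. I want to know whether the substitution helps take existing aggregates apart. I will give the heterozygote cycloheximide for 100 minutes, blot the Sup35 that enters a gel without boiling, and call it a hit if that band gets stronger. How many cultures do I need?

Use at least five per strain, include the parent, and change your definition of a hit. Weak [PSI+] aggregates go on consuming monomer without translation, so the parent's band should fade. Extra disassembly may merely prevent that fading.

Split each culture between cycloheximide alone and cycloheximide with 3 mM guanidine hydrochloride to inhibit Hsp104. Divide each final soluble signal by its starting value. Call a hit when the heterozygote's ratio significantly exceeds the parent's and guanidine significantly lowers it, bringing the fading back. A ratio of 1 or less can qualify.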